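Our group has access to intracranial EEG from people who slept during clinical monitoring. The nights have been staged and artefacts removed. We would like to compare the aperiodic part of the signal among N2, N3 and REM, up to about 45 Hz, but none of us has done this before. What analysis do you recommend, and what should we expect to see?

Your main outcome should be the frequency at which the spectrum turns downward, called the knee. Expect it to sit much lower in N3 than in N2 or REM, while the exponent describing the fall beyond it hardly moves.

You may have heard that N3 has the steepest broadband slope and REM often the steepest at 30–45 Hz. Those straight-line measures mix bend position with steepness, and the knee-model exponent follows neither.

Compute Welch spectra with 15-second windows and look for the bend on log-log axes. Over 1–45 Hz, fit log10 P(f) = b − log10(k + f^χ), permitting up to eight peaks 1–12 Hz wide. Repeat with k set to zero. Choose between the fits by the Bayesian information criterion, because spurious peaks can give the straight model an excellent R².

Then compare the knee, k^(1/χ), within patients, flagging estimates outside the band and reporting both exponents alongside. Support for this pattern is still preliminary, so verify that differences in χ fall within a margin you specify beforehand.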